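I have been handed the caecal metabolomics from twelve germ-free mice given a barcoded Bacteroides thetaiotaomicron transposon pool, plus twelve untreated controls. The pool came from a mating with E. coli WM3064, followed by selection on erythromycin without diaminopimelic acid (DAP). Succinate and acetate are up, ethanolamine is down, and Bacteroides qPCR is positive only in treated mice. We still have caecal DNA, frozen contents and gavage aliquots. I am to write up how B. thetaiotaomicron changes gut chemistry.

First I need to know whether the donor went in too. It can survive that selection and be scraped up with the mutants, and E. coli able to grow in an empty gut commonly reaches 10⁹ cells per gram. It could shift all three metabolites. Our qPCR cannot see it, and the controls never received the pool.

I will plate the gavage material aerobically, which excludes Bacteroides, with and without DAP. Growth only with DAP suggests donor, while growth without it suggests an escapee or another contaminant.

Even if those plates stay blank, I will shotgun-profile the caecal DNA beside germ-free samples, extraction blanks and a donor-spiked control. Any E. coli signal needs confirming by donor markers and culture, since dead cells leave DNA.

If only Bacteroides appears, I can write "monocolonised" and give the detection limit. Otherwise I will describe a mixed exposure with both loads, each calculated as the genome-size-corrected fraction of bacterial reads times total cells per gram from flow cytometry. I would then want the key differences reproduced with a pure wild-type culture before crediting Bacteroides.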